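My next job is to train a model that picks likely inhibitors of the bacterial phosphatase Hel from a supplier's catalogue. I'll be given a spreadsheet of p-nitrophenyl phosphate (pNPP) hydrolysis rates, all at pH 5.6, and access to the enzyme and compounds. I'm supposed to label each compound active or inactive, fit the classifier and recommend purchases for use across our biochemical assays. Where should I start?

The inactive labels need attention before any fitting. All they can mean so far is that a compound didn't inhibit in one acidic buffer. Cyclic AMP would get that label, because at 100 µM it stimulates purified Hel on pNPP at pH 5.6. Yet it inhibits at pH 8. I can't tell how many of our compounds share that behaviour, but the model would learn to avoid any that do, and cross-validation against the same labels wouldn't warn me.

Clear acidic inhibitors can stay as positives. I'll retest the rejects in triplicate at both pH values, putting the stimulators first.

For that I need 15 nM enzyme, 1 mM pNPP and 100 µM compound. The pH 5.6 buffer is 50 mM sodium acetate with 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100, and I'll try swapping acetate for Tris at pH 8. Each gets ligand-free controls and enzyme-free blanks. Since product colour depends on pH, I'll stop timed 60 µL samples in 100 µL of 3 M NaOH and then read at 405 nm.

My value for each condition will be the blank-subtracted linear rate divided by its own control rate. I need those controls well clear of the blanks, so pH 8 may take a longer incubation. That is worth the wait, as weak activity can go with strong inhibition.

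If something inhibits only at pH 8, it becomes a positive and I rescreen all remaining rejects there. I'll record both buffer and pH, since this check can't say which made the difference. If my first batch shows no inhibition, only that batch earns an inactive label. The rest stay unlabelled until tested.

Then I'll train on reproducible inhibition in either condition, screen the purchases in both, and confirm hits at the pH and in the buffer of the assay that needs them.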